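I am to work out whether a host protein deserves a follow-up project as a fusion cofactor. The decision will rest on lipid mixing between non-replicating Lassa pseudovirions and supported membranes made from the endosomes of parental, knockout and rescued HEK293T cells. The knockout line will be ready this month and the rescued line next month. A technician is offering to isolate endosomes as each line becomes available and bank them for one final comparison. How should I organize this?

The result that would justify the project is normal binding with poor fusion in the knockout. Unfortunately, that is also what I'd get by freezing its endosomes. After −80 °C storage, they form malformed membranes that dock particles normally but don't support fusion. If I compared banked knockout material with fresh rescued material, I could see a convincing defect and a convincing rescue for a protein that does nothing. Freezing all three wouldn't help, since I'd have no fusion to compare.

It might be that thawed vesicles spread badly, or that some necessary lipid or protein is damaged. Neither has been tested, and I don't need the answer to plan this.

The refrigerator gives me two weeks, with about a quarter of the activity lost along the way. That won't bridge a month, and even a smaller age gap could pass for a modest phenotype. So the cells will have to wait for each other.

1. I'll grow all three lines until they are ready together, then have their endosomes isolated in parallel.
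2. I'll tell the technician explicitly that the tubes go at 4 °C and must not be frozen.
3. We'll image within two weeks, running all three lines in every session with one batch of particles.
4. I'll inspect every membrane and calculate F = fused / docked. The untreated parental control must fuse clearly before I accept the session, however good the binding looks.
5. I'll divide knockout F and rescued F by the parental F from that day and isolation round. There will be no blanket 25% adjustment.
6. Replicates will come from new parallel isolations.

Portions denatured in sample buffer for confirming the knockout by immunoblot can go in the freezer. I'll decline the offer to bank the rest, and recommend the project only if the defect and its rescue hold in these matched comparisons.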